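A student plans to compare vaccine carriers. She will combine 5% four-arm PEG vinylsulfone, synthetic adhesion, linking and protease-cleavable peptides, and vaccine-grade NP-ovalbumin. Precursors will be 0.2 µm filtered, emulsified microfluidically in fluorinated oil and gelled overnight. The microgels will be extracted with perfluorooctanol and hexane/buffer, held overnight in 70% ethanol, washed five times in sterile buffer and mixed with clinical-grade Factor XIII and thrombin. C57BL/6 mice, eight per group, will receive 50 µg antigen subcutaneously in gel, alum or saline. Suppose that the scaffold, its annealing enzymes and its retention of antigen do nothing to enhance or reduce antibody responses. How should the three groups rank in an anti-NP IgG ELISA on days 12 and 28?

If the gel contributes nothing immunologically, its group should behave like antigen in saline, unless manufacture adds an adjuvant or changes the antigen.

I first wonder about endotoxin, since neither filtration nor ethanol reliably removes it. However, the peptides are synthetic, the proteins are vaccine or clinical grade, and the gels are washed repeatedly. An adjuvant effect would probably require tens of nanograms or more per dose, which is unlikely with these inputs and clean equipment. An endotoxin assay on the finished material would confirm that.

Next I follow the NP-ovalbumin. Little should be lost on the filter or into fluorinated oil. During gelation, some will attach to vinylsulfones, while untethered protein can escape in the washes. Even a severalfold loss would only push an already weak response towards background, leaving alum on top. Still, she should base the 50 µg dose on antigen measured in digested, washed gel.

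Could the oil interface or ethanol make the remaining antigen more immunogenic? Ovalbumin will probably unfold, and aggregates can be more immunogenic than soluble protein. But tethering and the mesh should limit large aggregates, while the covalently attached NP hapten and the linear T-cell epitopes survive. I'd expect any shift to be small beside alum's effect. Ethanol-treated antigen in saline would be a useful comparison if the gel group came out high.

My expected ranking is alum clearly highest, with gel and saline low and roughly equal, on both days. Alum should give clear anti-NP IgG by day 12 and sustained or higher titres by day 28.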